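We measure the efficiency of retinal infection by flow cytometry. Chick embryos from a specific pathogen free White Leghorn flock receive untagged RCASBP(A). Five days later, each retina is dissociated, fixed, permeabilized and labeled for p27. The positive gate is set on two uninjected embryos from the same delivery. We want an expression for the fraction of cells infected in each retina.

Start from what makes a cell fluoresce. Its p27 Gag comes either from RCAS or from endogenous proviruses, which nearly all chickens carry and commonly express, even in certified flocks. If a fraction f is infected and a fraction e of the remainder makes endogenous Gag, the measured fraction is

G = f + (1 − f)e, so f = (G − e)/(1 − e).

Solving this requires e for that particular retina. Controls cannot supply it, because expression varies between flockmates. Nor can the other eye, because expression is patchy. Adding p19 gives no second equation, since it is co-expressed with p27.

We therefore need a marker for which e is zero. These endogenous loci belong to envelope subgroup E, whereas the vector belongs to A. Label with subgroup A-specific gp85 antiserum, and the positive fraction estimates f directly.

Evidence for this antiserum is thin, so titrate it for cytometry on infected and uninjected cells, including a secondary-only control. Uninjected Gag-positive cells must be envelope-negative. If it fails, map infection on sections with a subgroup-specific gp85 in situ probe.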